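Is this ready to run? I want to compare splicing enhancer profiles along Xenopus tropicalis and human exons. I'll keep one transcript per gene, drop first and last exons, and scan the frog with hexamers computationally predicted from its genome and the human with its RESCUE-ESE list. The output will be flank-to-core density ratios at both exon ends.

Best answer. People will ask about counting exons repeatedly across isoforms, but one transcript per gene covers that. What holds me back is that each animal gets its own definition of the thing being counted. When definitions come from prediction, their artefacts can masquerade as differences between animals.

A skewed frog list could thus invent a change in enhancer placement, and taking ratios wouldn't cancel it. I can't say that yours is skewed, or which way. But zebrafish shows that a native list can be a poor choice: its mostly C-rich, A-poor hexamers favour amino acids depleted near its very mammal-like boundaries, and so probably understate enrichment.

Add a step before the scan. Compare the bases in your shared and frog-only motifs with coding sequence and verified enhancers, many of which are A-rich. Next, halve the exons so that no codon counts twice, and calculate each amino acid's frequency slope moving inward. Representation in the list should correlate negatively with slope. If both lists pass, run it. If the frog list fails while frog and human slopes agree, switch both species to a common set, tested the same way.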